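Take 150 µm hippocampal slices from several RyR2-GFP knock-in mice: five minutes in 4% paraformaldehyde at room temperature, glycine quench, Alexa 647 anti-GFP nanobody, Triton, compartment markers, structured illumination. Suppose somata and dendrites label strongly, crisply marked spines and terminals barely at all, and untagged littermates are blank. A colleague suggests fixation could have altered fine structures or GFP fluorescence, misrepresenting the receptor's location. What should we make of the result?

Five minutes is a light fixation, so we might wonder whether small structures survived it. To create this pattern, though, fixation would have to destroy spines and terminals, or selectively strip them of receptor, while sparing the adjoining dendrites. Our markers show those compartments crisply, which argues against destruction. RyR2 is a tetramer of over two megadaltons embedded in the endoplasmic reticulum membrane, making it a poor candidate for washing out or relocating within minutes. Nor would dimming of GFP matter, since we are imaging Alexa 647 on a nanobody that recognises the protein whether or not it fluoresces. The strong labelling of somata and dendrites shows that the epitope survives and that the probe gets into cells, while the blank littermates tie the signal to the tag.

We can therefore take the result at face value. RyR2 in these hippocampal neurons is concentrated in cell bodies and dendritic shafts, and is scarce in spines and presynaptic terminals, where any receptors present lie near or below our detection limit.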